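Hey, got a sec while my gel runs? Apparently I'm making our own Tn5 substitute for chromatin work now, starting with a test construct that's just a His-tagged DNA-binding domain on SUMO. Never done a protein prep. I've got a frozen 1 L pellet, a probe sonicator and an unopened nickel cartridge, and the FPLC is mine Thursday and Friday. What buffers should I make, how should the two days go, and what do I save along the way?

Sure! Make 500 mL of A (50 mM HEPES pH 7.5, 500 mM NaCl, 20 mM imidazole, 10% glycerol, 0.5 mM TCEP), 100 mL each of A with 1 M NaCl and A with 300 mM imidazole, and 500 mL without imidazole for sizing. Filter and chill.

On Thursday, resuspend in 35 mL A with EDTA-free protease inhibitors. Sonicate on ice for five minutes total (5 seconds on, 10 off), spin at 20,000 × g for 40 minutes and filter. Load the equilibrated cartridge, wash with 20 volumes of high salt to strip DNA, then elute with imidazole. To remove SUMO, dialyse overnight with Ulp1.

On Friday, repass over nickel if cleaved, keeping the flow-through. Run size exclusion, check A260/A280 is near 0.6 and snap-freeze aliquots.

Save lysate, pellet, supernatant, flow-through, washes and elutions until you've seen the gel.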